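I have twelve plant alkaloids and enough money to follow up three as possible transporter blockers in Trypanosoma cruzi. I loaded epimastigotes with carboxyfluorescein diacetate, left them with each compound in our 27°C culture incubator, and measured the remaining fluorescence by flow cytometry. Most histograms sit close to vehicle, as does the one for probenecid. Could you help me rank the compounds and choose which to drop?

Repeat the screen at 37°C before dropping anything, keeping a parallel 27°C arm. At growth temperature, real inhibitors can look inactive, probably because controls export dye slowly.

Load with 5 µM dye for 30 minutes, spin, and allow 30 minutes of dye-free efflux, with compound present and temperature constant throughout. Include 7.5 mM probenecid and 200 µM MK-571 as references. Gate at each temperature's vehicle 95th percentile and rank by percentage positive minus vehicle, excluding effects explained by toxicity at 37°C or altered loading. Inspect both rankings, since warming may not help every alkaloid.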